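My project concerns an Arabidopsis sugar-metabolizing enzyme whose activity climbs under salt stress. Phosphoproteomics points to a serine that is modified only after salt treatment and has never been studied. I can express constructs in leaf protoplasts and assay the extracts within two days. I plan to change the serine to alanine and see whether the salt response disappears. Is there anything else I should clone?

Clone the glutamine version too. If alanine cripples your enzyme, the salt response will vanish whether or not phosphorylation drives it. Mammalian phospholipase D1 reportedly loses basal activity with alanine at Ser-505 yet keeps it with glutamine, though one example cannot predict your site. Start with unsalted protoplasts expressing comparable amounts of each protein, and compute (mutant − empty vector)/(wild type − empty vector) from their activities. Pick a substitution close to one, given replicate spread, and only then apply salt. Should neither qualify, neither can test your hypothesis.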